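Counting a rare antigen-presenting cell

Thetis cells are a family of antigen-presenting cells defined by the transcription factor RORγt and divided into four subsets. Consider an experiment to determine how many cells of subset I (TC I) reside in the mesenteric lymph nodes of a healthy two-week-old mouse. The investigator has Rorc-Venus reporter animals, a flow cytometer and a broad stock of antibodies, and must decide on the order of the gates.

The family's defining marker makes a poor first gate for this subset. In such animals, roughly 40–50% of TC I have no detectable Venus, yet they are TC I by their transcriptomes. Starting from reporter-positive events removes them before the subsets are separated. Labelling past expression with RORγt-Cre does not close the gap, since most of the Venus-negative cells remain unmarked.

A workable total comes from surface markers alone. Begin with live single cells. Discard those expressing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and those with high Siglec-F. From the remainder, take the MHC class II-high, NCAM1-positive population. NCAM1 distinguishes TC I from conventional dendritic cells, but neural and some stromal cells carry it too, so it is sensible to require CD45 as well.

Reporter gating remains suitable for subsets II–IV, nearly all of which are positive. For TC I, examine Venus only after the last gate is drawn, and present the full count together with the proportions that do and do not fluoresce.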